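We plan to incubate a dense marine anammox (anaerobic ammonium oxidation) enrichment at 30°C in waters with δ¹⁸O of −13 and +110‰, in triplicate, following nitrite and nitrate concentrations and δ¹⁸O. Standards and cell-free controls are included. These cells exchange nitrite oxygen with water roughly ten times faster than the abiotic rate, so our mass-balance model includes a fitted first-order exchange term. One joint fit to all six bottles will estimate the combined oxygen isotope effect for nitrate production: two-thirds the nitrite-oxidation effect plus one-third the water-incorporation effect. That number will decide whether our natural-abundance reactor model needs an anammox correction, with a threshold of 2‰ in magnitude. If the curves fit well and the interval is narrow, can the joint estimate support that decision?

If the model is right, newly formed nitrate takes two oxygens from the measured nitrite pool and one from water, with a single combined offset that holds in both waters. Estimating only that combination avoids trying to separate two confounded effects. Standards and cell-free controls address calibration and abiotic change, while the nitrite time courses constrain the rapid exchange directly. Exchange in the bulk nitrite is therefore adequately covered.

The harder issue is whether the nitrite being oxidized has the composition measured in the medium. Since the cells accelerate exchange, some nitrite may exchange further inside them and be oxidized without returning outside. Reversible oxidation could also introduce additional water oxygen into nitrate. Neither is established here, but a first-order term for bulk nitrite need not capture either, and the fit could assign the extra water oxygen to the isotope effect.

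The possible size matters. Suppose nitrite averages 60‰ below its equilibrium value in the enriched water during nitrate production, and a tenth of the nitrite being oxidized equilibrates unseen. Nitrate shifts by two-thirds of a tenth of 60‰, or 4‰. In the light water, where ordinary nitrite would start much nearer equilibrium, the shift would be small. A joint fit could then compromise on a bias near 2‰, which is the whole decision threshold.

Would a good fit exclude this? Residuals of about 2‰ can look excellent on curves spanning many tens of per mil, and other fitted parameters may absorb part of them. Close triplicates and many time points could still yield a narrow interval, because that interval assumes the model is correct. The two waters do contain the information needed, however. A true isotope effect should be the same in both, whereas unmodelled water incorporation should make the apparent effect depend on the water. Forcing one shared value obscures that comparison.

I would not base the decision on the joint estimate alone. Keep the incubations as planned, but also fit the combined effect separately for each water, using exact isotope ratios. Use the joint value if the two agree to well within 2‰ and its interval clears the threshold on one side. If they disagree, defer the reactor decision until the model accounts for the water dependence.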